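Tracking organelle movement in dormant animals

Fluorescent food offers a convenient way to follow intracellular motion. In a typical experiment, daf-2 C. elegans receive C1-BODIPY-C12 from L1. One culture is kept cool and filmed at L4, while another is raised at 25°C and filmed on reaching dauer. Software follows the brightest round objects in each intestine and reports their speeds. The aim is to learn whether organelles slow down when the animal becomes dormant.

Before comparing speeds, establish that both films follow the same organelle. At L4, the strongest signal generally comes from gut granules, with lipid droplets only weakly labelled. In a newly formed daf-2 dauer, the conspicuous objects are chiefly droplets. Selecting by brightness can thus compare granule motion with droplet motion and attribute the difference to dormancy.

Identity is tested separately at each stage. Prepare daf-2; glo-4 animals, which lack gut granules, alongside each culture, keeping age, dye supply and microscope settings equal. Where the mutation abolishes the bright population, assign that population provisionally to granules. Where the population remains, granules contribute little. Confirm droplets by looking for CGI-58::GFP at the surface of objects carrying the red form of the dye.

If identities differ between stages, repeat the tracking with a marker specific to the organelle of interest. Support for the dauer assignment is limited and qualitative, so it does not guarantee the identity of every track. Repeat the controls before extending the work to older dauers or to Nile Red.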